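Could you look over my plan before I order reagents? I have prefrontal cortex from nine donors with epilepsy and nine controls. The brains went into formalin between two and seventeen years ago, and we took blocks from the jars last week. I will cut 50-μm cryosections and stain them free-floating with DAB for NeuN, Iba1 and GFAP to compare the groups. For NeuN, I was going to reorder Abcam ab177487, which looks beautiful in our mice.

Order mouse monoclonal Abcam ab104224 instead. Your rabbit monoclonal works after a year in formalin but can miss nearly every neuron from about five years onward, whereas ab104224 can still work at twenty. Clonality does not predict this. The evidence is limited and laboratories disagree, so pilot your two-year and seventeen-year blocks first.

1. Heat tubes of sections in 10 mM citrate with 0.05% Tween 20, pH 6.0, in boiling water for 20 minutes. Cool on ice.
2. Quench peroxidase, give one hour in 50% ethanol, and block for two hours in 10% goat serum with 1% albumin.
3. Apply ab104224 at 1:5,000 for 18 hours at room temperature.
4. Follow with biotinylated anti-mouse IgG (1:200) and avidin-biotin complex, for an hour each.
5. Develop in glucose oxidase-nickel-DAB for about ten minutes, using one time throughout.

Match epilepsy and control donors for years in formalin, or include those years as a covariate. NeuN, Iba1 and Nissl staining fade while GFAP can rise, so unequal storage could pass for disease.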